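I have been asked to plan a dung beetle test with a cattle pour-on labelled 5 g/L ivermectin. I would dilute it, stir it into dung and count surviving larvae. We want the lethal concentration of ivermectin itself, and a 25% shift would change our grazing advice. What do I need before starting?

Each dose comes from volume times assumed strength, so a wrong label shifts them all, however well I pipette. French crop insecticides and fungicides assay from roughly 25% below label to 40% above. That isn't established for veterinary products, but a weak bottle would make ivermectin look safer.

I'll mix ours and have three independent dilutions chromatographed against a certified standard, plus a spiked portion. Poor recovery or agreement gets fixed first. Then I'll keep the label if it matches within assay uncertainty, and otherwise use the measured content and report both.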